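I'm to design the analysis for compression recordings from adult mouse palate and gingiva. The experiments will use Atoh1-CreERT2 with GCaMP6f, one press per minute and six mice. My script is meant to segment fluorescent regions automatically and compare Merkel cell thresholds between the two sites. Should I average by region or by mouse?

Before averaging, I notice that a single tag, trusted from another tissue, selects every object. Tags acquire extra owners in new surroundings. In short bowel syndrome, stool genes suggest a bile acid pathway that is largely missing, probably because other bacteria supply similar genes.

My extra owners would be non-Merkel epithelial cells. Differing amounts of them could masquerade as a difference in Merkel sensitivity, however I average.

This driver can label mostly such cells in oral epithelium, on limited data, and they respond to compression as well. I'll request VGLUT3-Cre and GFP/keratin 8 whole mounts from both sites, to measure how much label belongs to Merkel cells. My script will accept single cell bodies about 9–12 µm wide, only clustered ones in gingiva, and then summarize by mouse.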